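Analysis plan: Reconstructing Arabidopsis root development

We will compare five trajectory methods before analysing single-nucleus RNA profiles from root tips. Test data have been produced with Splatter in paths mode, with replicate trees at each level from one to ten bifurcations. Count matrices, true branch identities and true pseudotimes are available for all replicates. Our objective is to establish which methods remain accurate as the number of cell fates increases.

The first task, ahead of any scoring, will be to test whether the simulated profiles retain their intended tree. Splatter does not require paths to diverge, so unrelated segments tend to meet more often as bifurcations accumulate. Methods differ widely in their tolerance of these short-circuits, and a simple curve of accuracy against complexity would confound the two effects.

1. We will compute the proportion of nearest-neighbour edges whose ends belong to branches without a shared branchpoint, in normalized expression and every embedding. Overlap in all spaces will be attributed to the simulation, and overlap in one embedding to that embedding. Because the index is unvalidated, we will also inspect plots coloured by true branch.

2. We will retain more dimensions for larger trees and test several settings, since two or three can create overlap.

3. We will plot the index against bifurcation count, then accuracy against the index within each level. The primary analysis will cover levels where short-circuits are uncommon, with the cutoff taken from these diagnostics. Other levels will be reported separately.

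4. We will replicate the analysis, including these checks, in PROSSTT. Both simulators will use a constant number of nuclei per branch.

5. Branch assignment will be assessed by normalized mutual information, which penalizes both splits and merges. Ordering will be assessed by gamma = (C − D)/(C + D), where C and D count concordant and discordant pairs. Only the longest true trajectory will be used, because parallel branches have no common order.

6. A method will be selected only if it leads on well-separated trees from both simulators. An advantage limited to overlapping trees will count only if root data show similar geometry.

Evidence for this artefact is limited and may depend on simulation settings. If our branches prove distinct, it will not explain any decline. Overlapping trees will be retained for any analysis of converging fates.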